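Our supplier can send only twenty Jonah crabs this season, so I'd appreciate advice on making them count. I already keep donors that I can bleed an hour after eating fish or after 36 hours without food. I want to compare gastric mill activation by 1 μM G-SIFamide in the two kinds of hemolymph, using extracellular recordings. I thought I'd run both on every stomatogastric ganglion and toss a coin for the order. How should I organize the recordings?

Use chance to choose each ganglion's only hemolymph type, ten per group. Once exposed to peptide in hemolymph, a ganglion rarely produces this rhythm again for hours, although its pyloric response looks healthy. Half your planned recordings would therefore be suppressed, masking any feeding effect whatever the order.

Record 15 minutes in the assigned hemolymph, then 15 with peptide, and stop. Compare per-ganglion counts of prolonged inferior cardiac bursts (one second or more) across groups. These mark the rhythm more dependably than lateral gastric/dorsal gastric alternation does.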